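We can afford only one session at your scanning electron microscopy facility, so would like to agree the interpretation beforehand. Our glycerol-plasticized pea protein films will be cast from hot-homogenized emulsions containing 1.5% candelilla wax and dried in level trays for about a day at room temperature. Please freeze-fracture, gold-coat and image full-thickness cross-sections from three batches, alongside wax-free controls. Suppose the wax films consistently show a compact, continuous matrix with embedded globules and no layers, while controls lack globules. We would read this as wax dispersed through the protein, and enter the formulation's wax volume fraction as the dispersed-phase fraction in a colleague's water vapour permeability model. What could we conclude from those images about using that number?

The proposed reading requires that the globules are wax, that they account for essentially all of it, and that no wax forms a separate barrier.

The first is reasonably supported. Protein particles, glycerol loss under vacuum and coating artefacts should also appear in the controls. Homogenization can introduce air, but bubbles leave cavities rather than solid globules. The other two requirements depend on whether wax that has left the dispersion would be identifiable. It has many hours to move while the film dries, and imaging a metal-coated fracture records texture with little information about chemistry. A boundary in composition need not be a boundary in texture, and three batches would share that blind spot.

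First principles go no further than this possibility. It has taken direct observation to learn that films of this type can appear continuous by SEM while carrying wax-rich layers thick enough to see optically, on the bottom as well as the top. How often this occurs is poorly established, and finer droplets or faster drying may prevent it.

The proposed images would consequently demonstrate embedded wax but would not validate the formulation fraction. I recommend casting matching films with Sudan III-stained wax and inspecting their full thickness by differential interference contrast microscopy at about 200×. Wax-free sections will distinguish a true coloured margin from an optical fringe. The number, calculated on a dry-film basis, should enter the model only if neither margin is enriched. If either is, the film should be treated as barriers in series, with only part of its wax dispersed.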